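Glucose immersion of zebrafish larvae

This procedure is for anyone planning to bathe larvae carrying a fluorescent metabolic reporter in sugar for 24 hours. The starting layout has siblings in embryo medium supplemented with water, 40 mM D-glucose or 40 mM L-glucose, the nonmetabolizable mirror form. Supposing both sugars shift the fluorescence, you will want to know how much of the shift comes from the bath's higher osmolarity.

Run a 40 mM sorbitol group beside the other three before calling any L-glucose response osmotic.

1. Split each clutch four ways, because L-glucose is not always inert. In C. elegans sensory neurons called BAG, a day on either glucose at 40 mM lowers an insulin-like gene reporter, ins-1, while equimolar sorbitol does not. Anything comparable in fish would be mistaken for osmotic background.
2. Replace sorbitol if your system consumes it, since the reference must stay at its intended concentration.
3. Compare each glucose with water and sorbitol using confidence intervals, because nonsignificance alone says little.
4. If L-glucose differs from both, use sorbitol as the reference to avoid subtracting a real response. If only D-glucose acts, keep L-glucose.

A new lab member asks, "How much can I trust this in fish, and what if the answer is muddy?"

The evidence comes from worms, so your four groups are the test for fish. If sorbitol is ambiguous, or all three solutes act alike, try a chemically unrelated solute at equal osmolarity next.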